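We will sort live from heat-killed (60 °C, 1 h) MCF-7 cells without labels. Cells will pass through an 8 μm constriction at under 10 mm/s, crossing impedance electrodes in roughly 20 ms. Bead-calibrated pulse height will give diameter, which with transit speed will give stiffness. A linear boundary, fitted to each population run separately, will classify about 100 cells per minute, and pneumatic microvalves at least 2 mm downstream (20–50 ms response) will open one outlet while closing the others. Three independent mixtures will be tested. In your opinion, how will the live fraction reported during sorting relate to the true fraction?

Let's follow one cell through. We measure its pulse height and speed, assign a class, and only then move a valve. The reported fraction therefore depends on classification, while collected purity also depends on routing.

First, an hour at 60 °C denatures proteins and makes membranes leaky. A dead cell can conduct more current than an intact one, so bead calibration may understate its diameter and distort its calculated stiffness. But we fit the boundary to cells killed in the same way, so that distortion is already in the training data and may even improve separation. We should treat those diameters and stiffnesses as apparent values, but they can still classify well.

Second, switching valves could disturb the speed of the next cell, an effect absent from training runs with idle valves. At 100 cells per minute, arrivals average 600 ms apart. A 20–50 ms disturbance plus a 20 ms measurement gives an overlap of roughly 7–12% if every cell triggers a switch, and about half that or less if we switch only when the class changes. Only some affected cells would cross the boundary. A lasting flow shift would matter more, but one outlet always stays open and the narrow constriction probably dominates the resistance. Comparing speeds across valve states would confirm that.

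Third, two cells could be measured together, but only roughly 3% of arrival gaps are under 20 ms in a well-dispersed suspension. Travel to the valves takes roughly 200 ms or more, comfortably beyond their response time, and occasional misrouting would not alter the count anyway.

We should expect the reported live fraction to track the true fraction closely in all three mixtures, roughly within several percentage points if the training populations separate well. Residual misclassification will tend to overstate whichever class is rare.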